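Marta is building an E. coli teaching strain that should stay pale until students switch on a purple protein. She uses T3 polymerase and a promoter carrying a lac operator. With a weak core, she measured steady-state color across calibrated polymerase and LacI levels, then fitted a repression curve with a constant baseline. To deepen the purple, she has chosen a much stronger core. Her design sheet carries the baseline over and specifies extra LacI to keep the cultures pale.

The baseline will not carry over. Repressed T7-family promoters leak in proportion to x = T/K_A, polymerase level divided by the core's activation constant. Tenfold more drive means roughly tenfold more color above background, even with surplus LacI.

Marta should fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with background β, maximum α, repressor level R and m left free. Her plateau gives this operator's δ = (plateau − β)/x. She can retain δ, K_R and n, measuring only the new K_A, unrepressed at subsaturating polymerase. If β + δx looks purple, she needs less drive or a tighter operator arrangement.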